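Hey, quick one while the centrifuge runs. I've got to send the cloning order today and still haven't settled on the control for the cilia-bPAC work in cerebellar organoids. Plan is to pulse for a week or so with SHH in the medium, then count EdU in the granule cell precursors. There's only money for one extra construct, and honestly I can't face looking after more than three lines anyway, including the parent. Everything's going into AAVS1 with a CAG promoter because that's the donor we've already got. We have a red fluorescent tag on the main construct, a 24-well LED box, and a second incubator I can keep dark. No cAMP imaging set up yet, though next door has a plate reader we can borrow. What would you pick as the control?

I'd order catalytically dead cilia-bPAC, with the same red tag in the same CAG AAVS1 donor. Cytosolic bPAC is tempting, but with CAG expression and a week of pulses it may suppress Hedgehog signalling too, probably because sustained cAMP floods the cilium. That can happen in forebrain organoids and is uncertain in cerebellar ones, so don't count on it as a negative control.

If you can still change the main construct, use the F198Y variant, since wild-type bPAC can dampen Hedgehog signalling even in the dark.

Run all three lines in light and dark, with SHH throughout:

1. The parent shows whether blue light or heat alone changes EdU. Add wells without SHH, plus some with about 10 µM forskolin, to confirm that proliferation depends on SHH and can be suppressed by cAMP.
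2. Cilia-bPAC in light versus dark gives your main effect. Comparing its dark wells with the dead line's flags dark activity.
3. Dead cilia-bPAC shows whether the effect needs cyclase activity, and whether the targeting fusion alters cilia or SHH responses. It can't show that the effect is specific to cilia.

Check cyclase activity with a cAMP ELISA on next door's reader, using a few light doses. It only measures total cAMP, so the ciliary signal may be small. I'd start the pilot at 100 ms of 470 nm light every two minutes, as longer pulses can hurt viability, and read GLI1 by qPCR after 24 hours, before committing to a week. Use the lowest dose that works.

Cytosolic bPAC is the better choice only if location is your central question. You'd then need to titrate the light down, compare each line's light versus dark change over the full week, and ideally image cAMP in both compartments. If forskolin suppresses EdU, plan for the cytosolic line to do so too, which wouldn't rule out a ciliary mechanism. I wouldn't spend the slot on a tag-only line.

Feed under dim red light, since room light activates bPAC, and check that both incubators match in temperature and CO2 with the LEDs running. Give EdU at 10 µM for about two hours, count within ATOH1 or BARHL1 positive cells across three differentiations, and order a far-red EdU kit so it doesn't clash with your tag.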